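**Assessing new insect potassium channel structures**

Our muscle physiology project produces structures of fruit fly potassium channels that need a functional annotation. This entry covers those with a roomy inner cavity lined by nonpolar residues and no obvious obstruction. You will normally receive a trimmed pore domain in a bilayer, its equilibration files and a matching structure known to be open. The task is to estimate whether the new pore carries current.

1. Minimize both systems and equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm², so that water fills the cavities.
2. **Delete all protein position restraints.** This matters most, because pinned helices cannot move inward to dry the cavity, and a closed pore may then pass an open-sized current. Freeing side chains is insufficient.
3. Allow at least 200 ns without voltage. Relaxation times vary, so wait for steady water counts, opposing Cα distances, lining side-chain orientations and hinge hydrogen bonds.
4. Collect five to ten unrestrained 1 µs replicas at 300 mV in 1 M KCl, because crossings are random. Divide voltage by box height to set the field, and use I = Ne/t for N net crossings in time t.
5. Inspect for lipid entry and damaged tetramers, which can mimic closure. Accept only modest, repeatable compaction that the open reference lacks.
6. Annotate the relaxed pore as non-conducting when water and current are both far below the reference. Some water usually remains. Experience comes mainly from BK-type pores, so compare the annotation with recordings where possible.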